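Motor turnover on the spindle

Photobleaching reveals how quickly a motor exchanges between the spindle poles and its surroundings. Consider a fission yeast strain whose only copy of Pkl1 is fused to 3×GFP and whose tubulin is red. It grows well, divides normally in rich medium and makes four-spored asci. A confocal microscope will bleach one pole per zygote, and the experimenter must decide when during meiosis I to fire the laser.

Choose the moment by first finding when the tagged spindle behaves like an untagged one. Expect partial loss of motor function in meiosis I even when mitosis is flawless. Spore counts offer little assurance, because abnormal spindles often finish dividing.

Before bleaching anything, film tagged and untagged strains in rich-medium mitosis, mating-medium mitosis and meiosis I. The second condition distinguishes an effect of medium from one of division type. Collect a stack each minute for three to four hours, through spindle breakdown. Compare duration, length and velocity separately for assembly, metaphase and anaphase. Also score microtubule protrusions, the mark of Pkl1 loss, which length traces miss.

With Pkl1-3×GFP, expect a shorter spindle during a prolonged metaphase, followed by anaphase protrusions in practically every zygote. Assembly tends to look normal, so bleach and follow recovery within that phase if your comparison agrees. Normal spindle behavior does not prove native turnover, so confirm the rate with another fusion. Few constructs have been characterized, and each needs its own validation.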